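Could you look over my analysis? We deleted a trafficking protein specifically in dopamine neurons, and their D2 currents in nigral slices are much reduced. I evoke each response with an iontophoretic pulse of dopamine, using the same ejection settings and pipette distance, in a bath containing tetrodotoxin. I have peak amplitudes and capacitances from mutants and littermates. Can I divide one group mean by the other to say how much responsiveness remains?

Yes, that ratio suits your experiment. It becomes misleading when D2 currents are evoked by electrically stimulating the tissue, because norepinephrine axons then add an input that a dopamine neuron deletion spares. That input can form a large share of a small mutant response, and calls for UK14,304 in both genotypes followed by idazoxan. Your dopamine comes from a pipette, with action potentials blocked, so there is no evoked axonal input to remove.

Proceed with the data you have.

1. Apply the same recording quality criteria to both groups, and average several stable peaks per cell.
2. Divide each average by capacitance, so that a difference in cell size is not mistaken for altered responsiveness.
3. Obtain one mean current density per mouse, then one per genotype.
4. Report 100 × mutant mean / control mean, resampling mice for the confidence interval.

Describe the result as the response remaining to applied dopamine at those settings. It does not measure release, or distinguish fewer receptors from weaker coupling or fewer potassium channels.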